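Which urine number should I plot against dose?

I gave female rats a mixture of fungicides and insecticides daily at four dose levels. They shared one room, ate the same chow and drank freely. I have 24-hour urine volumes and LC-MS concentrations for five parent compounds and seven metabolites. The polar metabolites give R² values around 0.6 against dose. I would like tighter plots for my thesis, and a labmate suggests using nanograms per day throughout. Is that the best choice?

Best answer: Start with concentration. Multiplying by volume can weaken the fit for most of a mixed panel. Uniform housing and full-day collection probably leave little dilution to remove, while incomplete collection adds error. Even polar metabolites may gain only a few hundredths in R², or lose, so 0.6 is no evidence that dilution dominates.

The evidence is limited, so check each analyte. Fit concentration and concentration × volume against dose in the same rats, then bootstrap rats within dose groups for an interval on the R² difference. Switch only where the gain is convincing.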